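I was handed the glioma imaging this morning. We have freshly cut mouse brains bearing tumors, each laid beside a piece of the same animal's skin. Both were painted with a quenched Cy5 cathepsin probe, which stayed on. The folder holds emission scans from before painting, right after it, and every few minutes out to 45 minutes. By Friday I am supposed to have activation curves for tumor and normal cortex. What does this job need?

Unreacted probe still glows, so one dye spectrum would make my cortex look activated, and baseline subtraction cannot follow pooling. Its spectrum may be shifted, though, so I'll give it its own component. I'll take that reference from just-painted skin and the activated one from tumor at its peak, removing autofluorescence from each. Then I'll unmix with both, plus tissue and stage, keeping weights nonnegative, and plot only activated signal. The shift isn't established for our setup. Unless it exceeds replicate scatter, I'll settle for one spectrum, baseline subtraction and an inhibitor control.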